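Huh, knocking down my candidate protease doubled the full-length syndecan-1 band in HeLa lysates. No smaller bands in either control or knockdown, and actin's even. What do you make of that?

That fits your protease shedding syndecan-1, although increased expression could look identical. The missing fragments don't count against it, because the ectodomain leaves in the medium, while the remaining stub is small, rapidly cleared and invisible to an ectodomain antibody.

The most telling next step is to measure shed syndecan-1 by ELISA in medium conditioned for 16 to 24 hours, with matched lysates and SDC1 qPCR.

- Less soluble syndecan-1 relative to the cellular amount, with unchanged mRNA, supports reduced shedding. If basal release is low, try 100 nM PMA for 30 to 60 minutes, though this favours ADAM17.
- Higher mRNA, with more protein in both fractions, points to increased expression.
- Unchanged mRNA without reduced shedding suggests slower turnover, which a cycloheximide chase can test.

Intact syndecan-1 normally runs as a smear, so a sharp band may represent only part of the pool. If you haven't already, digest with heparinase III and chondroitinase ABC and quantify the core protein, or check surface levels by flow cytometry after lifting cells without trypsin.

I'd believe the effect after three independent repeats and a second siRNA. Rescue by siRNA-resistant wild-type protease, but not a catalytically dead version, would show that activity matters. Claiming direct cleavage would take purified proteins.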